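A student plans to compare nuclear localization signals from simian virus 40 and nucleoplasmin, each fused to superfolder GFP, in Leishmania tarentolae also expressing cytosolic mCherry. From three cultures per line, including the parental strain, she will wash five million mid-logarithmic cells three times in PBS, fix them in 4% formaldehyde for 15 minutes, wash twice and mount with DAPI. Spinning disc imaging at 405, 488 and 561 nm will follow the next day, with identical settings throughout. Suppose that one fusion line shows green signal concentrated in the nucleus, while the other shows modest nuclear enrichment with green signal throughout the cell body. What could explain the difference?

Let's start with size. Superfolder GFP with a short signal is roughly 30 kDa, small enough to leak through nuclear pores. In a nucleus only about 1.5 to 2 µm across, we would roughly expect exchange over seconds to minutes. Enrichment therefore reflects import and nuclear retention competing with escape. Import twenty times faster than leakage gives a striking nucleus, while a rate comparable to leakage gives modest enrichment.

Could mitochondrial autofluorescence supply the green in the cell body? It would have to rival the GFP signal there, and it should follow the mitochondrion instead of filling the cytoplasm. We would also see it in the parental strain and the strongly nuclear line at identical settings, so it is a poor explanation for the difference.

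Next we have the washes, roughly 15 to 30 minutes without nutrients. That is long enough for leakage if import runs down. However, both lines get the same treatment and one remains strongly nuclear, so a general collapse is unlikely. Washing could alter the size of the contrast, which a quick look at live cells would show.

Our likeliest explanation is that one signal drives more effective nuclear accumulation in Leishmania, plausibly because the parasite's importins recognize the monopartite SV40 and bipartite nucleoplasmin sequences differently, with nuclear retention possibly contributing. The weaker signal still works, but competes less well with outward diffusion. Much higher expression saturating import, or cleavage of the signal, is a secondary possibility that total cell brightness and a GFP blot would help assess.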